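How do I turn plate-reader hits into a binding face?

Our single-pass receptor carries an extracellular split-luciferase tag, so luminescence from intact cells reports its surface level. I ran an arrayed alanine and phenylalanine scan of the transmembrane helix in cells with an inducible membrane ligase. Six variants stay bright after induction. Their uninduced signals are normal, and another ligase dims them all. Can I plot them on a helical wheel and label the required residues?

You need one more construct before using the word "required". A bright well shows that a particular substitution prevents removal. It could do so by disturbing a helix that otherwise only has to stay out of the way. Normal expression and a response to another ligase cannot rule that out, whichever instrument takes the reading.

Order the receptor with every residue of its hydrophobic span changed to valine. Preserve the span's length, the anchors at its edges, the neighboring regions and the cytoplasmic lysines. Check that its uninduced surface signal is close to wild type, because failed assembly or delivery would void the test.

Plate it beside wild type, a resistant tail truncation and receptor-negative cells at matched density. Take geometric means across replicate wells, calling induced signal P, ligase-free signal M and receptor-negative signal B. Susceptibility is 1 − (log P − log B)/(log M − log B). Wells average over cells, so compare scores within this assay rather than with cytometry values.

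If the valine version dims like wild type, the ligase does not need the side chains you removed, and your six hits probably interfere. Any original valines remain untested, so try polyleucine for those. If it stays bright but responds to your other ligase, you have support for a sequence requirement.

Either way, extend the scan several residues outside the membrane on both sides, where recognition can also occur. Then draw your wheel using a wider range of nonpolar and weakly polar changes. A convincing position rejects almost all of them and has affected neighbors three, four and seven residues along. Residue-dependent hits all around the wheel point toward interference.

Finally, if the valine version was resistant, put candidates back into it, allowing for only modest rescue. Even success would not demonstrate a binding face, since surface levels cannot establish contact. How often scans mislead is unknown, which is why your receptor needs its own test.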